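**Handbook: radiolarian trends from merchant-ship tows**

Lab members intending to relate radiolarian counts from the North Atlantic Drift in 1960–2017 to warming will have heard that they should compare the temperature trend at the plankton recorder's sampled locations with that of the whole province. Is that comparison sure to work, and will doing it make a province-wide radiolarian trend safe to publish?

It detects a temperature mismatch whatever the cause, but does not correct radiolarian trends.

1. Extract sampled cell-months and the full grid from one monthly 1° product, so only coverage differs.
2. Fit both with month effects, linear latitude and year terms, and Normal error, so the slopes are comparable.
3. Compare year slopes and their 95% intervals. Expect disagreement, because sampled locations here depart from provincial warming, and can even cool, despite these adjustments.
4. Given disagreement, take the cautious first step and publish the radiolarian trend for the samples only.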